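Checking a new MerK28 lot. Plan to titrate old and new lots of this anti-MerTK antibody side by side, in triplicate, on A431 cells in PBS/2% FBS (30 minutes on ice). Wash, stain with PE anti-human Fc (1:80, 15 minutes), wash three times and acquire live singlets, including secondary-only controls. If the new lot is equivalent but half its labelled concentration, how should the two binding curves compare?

The cells respond to the antibody actually present, so each dilution of a half-strength lot should behave like the old lot at half that labelled concentration.

One thing that could blur this is antibody sticking to other surface proteins, which your secondary-only control would not reveal. To matter, it would have to rival the MerTK signal through the rising part of the curve. That is unlikely with a monoclonal in serum-containing buffer, washed cells and a live gate, especially as A431 is epithelial and has little scope for Fc gamma receptor binding. At most I would expect some upward creep at the highest doses, and an equivalent lot would show the same creep displaced twofold.

Thirty minutes on ice may also fall short of equilibrium at low concentrations, and the cells may deplete some antibody. Both affect the absolute EC50, so it should not be quoted as a Kd. With matched cell numbers, volumes and timing, however, they affect both lots identically at the same true concentration and leave the ratio intact.

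Plotted against log labelled concentration, the new lot should give a parallel curve shifted twofold to the right, about 0.3 log units, with double the apparent EC50 and the same baseline and plateau. Its background-subtracted signal will be about half the old lot's at the low end, converging at saturation. Use twofold dilutions extending into the plateau, and the curves should overlay when you move the new one left by one step.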